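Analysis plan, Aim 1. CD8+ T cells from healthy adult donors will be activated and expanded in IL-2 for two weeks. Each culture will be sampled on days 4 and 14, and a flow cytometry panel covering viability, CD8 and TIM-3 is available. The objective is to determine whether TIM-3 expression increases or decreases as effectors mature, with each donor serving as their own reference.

The conventional endpoint is TIM-3 intensity on intact cells, which excludes internal protein. Late effectors can hold much of their TIM-3 inside, so this endpoint may decline while cellular content grows. We will therefore measure both surface and total protein.

After fixable viability and CD8 staining, samples will be divided in two. Both halves will receive saturating anti-TIM-3 for 30 minutes on ice, followed by washing, fixation, permeabilization and serum blocking. One half will then receive the same conjugate for 30 minutes (total), and the other buffer (surface), before two washes. The second stain will be titrated against TIM-3-negative cells.

Subtracting identically processed fluorescence-minus-one medians will give total signal T and surface signal S. We will report T(day 14)/T(day 4) and S(day 14)/S(day 4) separately for every donor. Conclusions about abundance will rest on T, and a declining S/T will be taken to suggest redistribution inward.

Because evidence for this pattern is limited and the paired assay needs validation, we will immunoblot whole-cell lysates from each harvest to confirm the direction of change.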